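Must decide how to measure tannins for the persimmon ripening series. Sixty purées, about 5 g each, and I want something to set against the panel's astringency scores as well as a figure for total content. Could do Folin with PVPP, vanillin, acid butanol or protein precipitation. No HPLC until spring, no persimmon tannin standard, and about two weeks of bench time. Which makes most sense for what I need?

I'd use protein precipitation for astringency and acid butanol for total content. Ripening makes persimmon tannin insoluble, so extracts alone understate the total. Both fit into two weeks.

Extract duplicate 1 g portions twice with 5 mL of 80% methanol, keeping the pellets. Assay the extracts by BSA precipitation (1 mg/mL, pH 4.9), reading with ferric chloride at 510 nm. Run acid butanol with iron on both extract and pellet (95 °C, 40 minutes, 550 nm) and add the results.

Report catechin and cyanidin equivalents respectively, as separate comparative scales. Try your most and least astringent purées first to set dilutions, and thaw only once, since freezing can insolubilise tannin.

Folin with PVPP is the fallback if ripe samples precipitate too little. Skip vanillin, which responds poorly to large polymers.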